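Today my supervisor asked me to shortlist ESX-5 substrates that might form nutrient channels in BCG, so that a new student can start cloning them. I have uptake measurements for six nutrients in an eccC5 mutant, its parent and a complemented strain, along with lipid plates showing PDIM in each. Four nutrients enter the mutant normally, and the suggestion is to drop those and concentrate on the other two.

Dropping those four assumes that nothing lets them bypass a missing channel. Yet a living eccC5 mutant may owe its survival to a leaky outer membrane, and making PDIM does not guarantee a tight one. That warning rests on limited evidence outside BCG, so I will check our own strains.

I will seed all three in soft agar overlays, in triplicate, with discs carrying 200 µg ampicillin and 25 µg clavulanic acid. These drugs work in the periplasm, making sensitivity a proxy for entry. Because the dose comes from M. marinum, it must first distinguish our parent from a leaky control. I will compare zone areas, π × (diameter/2)², allowing for scatter, and use ethidium bromide uptake if they are ambiguous.

Hypersensitivity shared by the mutant and complemented strain, despite restored PE_PGRS secretion, would indicate a secondary defect. Then all four nutrients stay under consideration, and the other two count as leads only if complementation rescues their uptake. If both strains match the parent, I will reconfirm the knockout before narrowing the search.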